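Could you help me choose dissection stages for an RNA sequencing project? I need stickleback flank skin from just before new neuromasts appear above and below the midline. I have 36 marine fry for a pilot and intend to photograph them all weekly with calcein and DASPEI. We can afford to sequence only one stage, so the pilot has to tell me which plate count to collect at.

Give each fry DASPEI only once. Repeat exposures reportedly leave neuromasts unlabelled, which could make you collect too late.

Track six fry with weekly calcein alone to pace sampling. Spread the other 30 across plate development, staining each with calcein and then, one or two days later, DASPEI. Image and retire them. Sort by plate count, and collect just before the stage when your target segments show off-midline neuromasts.

Evidence for the problem is thin and mixed across labs, so check restained spares against newly stained, stage-matched siblings throughout the pilot.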